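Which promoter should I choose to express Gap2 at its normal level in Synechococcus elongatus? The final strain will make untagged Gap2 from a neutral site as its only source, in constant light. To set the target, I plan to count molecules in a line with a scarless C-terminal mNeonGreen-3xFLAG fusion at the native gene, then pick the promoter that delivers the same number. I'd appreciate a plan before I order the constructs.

Correct the target before choosing anything. In constant light, S. elongatus carrying that fusion has about half as much Gap2 as wild type. A promoter that matched it perfectly would leave your final strain short of enzyme.

1. Establish that your reference line has the tag on every chromosome copy and no remaining selection cassette. Don't substitute an intermediate that retains a cassette with another mNeonGreen and an added terminator. Those tend to be brighter, possibly from something other than the fusion.

2. Obtain the calibrated count, N, and use 2N as a temporary target. Choose candidates expected to span from N, in case your line has lost nothing, to well above 2N, in case it has lost much more than half.

3. Grow the reference line and wild type in replicate, with identical light, medium and harvest density. Run serial dilutions on a blot and probe with an antibody raised against native Gap2. If none is available, quantify peptides shared by tagged and untagged Gap2 by mass spectrometry. This comparison does the most to get your promoter choice right.

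4. Express the signals relative to total protein. Avoid Prk as a loading control, because tagging Gap2 also lowers this binding partner and would make the reference line look more normal than it is.

5. Calculate q = tagged level / wild-type level. Your final target is N if q is approximately one, and N / q if it clearly is not. This replaces the temporary doubling, and you don't need to know why the level changed to use it.

6. Test the finished, untagged candidates against wild type with the same assay. If you prescreen promoters using fluorescent fusions, use that only to make a shortlist, since removing the tag may change the level.

Order a promoter set centred on 2N, and keep the one whose untagged Gap2 level comes closest to wild type.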